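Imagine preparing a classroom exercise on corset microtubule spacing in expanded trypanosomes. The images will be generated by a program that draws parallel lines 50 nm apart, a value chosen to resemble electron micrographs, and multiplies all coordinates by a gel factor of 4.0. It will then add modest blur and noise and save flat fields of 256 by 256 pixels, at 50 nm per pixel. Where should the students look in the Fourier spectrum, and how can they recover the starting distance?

The answer follows from tracing how the stripes get into the image.

1. **Begin with the lattice.** Line number n lies at x = nd, where d is the starting distance of 50 nm.

2. **Apply the enlargement.** Multiplying every coordinate by G moves that line to nGd. Neighbouring lines are then separated by P = Gd, which is 200 nm.

3. **Ask whether that relation holds for these data.** In real procyclic Trypanosoma brucei prepared by formaldehyde/acrylamide U-ExM, corset spacing near the coverslip is about a quarter wider than the EM value times the gel factor. Composition-dependent expansion is a likely cause, with a low EM reference or flattening on glass as alternatives. Here, a program draws the images. It applies one multiplier to everything, d is exactly the number entered, and no cell rests on glass. P = Gd is true by construction.

4. **Add the imaging effects.** Blur multiplies the spectrum by a smooth function, weakening the lattice signal without changing its frequency. Noise adds a background. The fundamental remains at f = 1/P = 0.005 cycles per nanometre.

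5. **Convert to spectrum coordinates.** The field is L = 256 × 50 = 12,800 nm wide. A period P produces a pair of peaks L/P bins from the origin, perpendicular to the lines. That gives 12,800/200 = 64 bins. Each period spans four pixels, so the fundamental is adequately sampled.

6. **Work backwards.** A peak at radius k gives an expanded period of L/k and a starting distance of L/(kG). For k = 64, this is 12,800/(64 × 4.0) = 50 nm.

Have the students search a narrow window, from 60 to 68 bins, take the strongest peak and divide its period by 4.0. Put 200 nm expanded and 50 nm unexpanded in the answer key.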